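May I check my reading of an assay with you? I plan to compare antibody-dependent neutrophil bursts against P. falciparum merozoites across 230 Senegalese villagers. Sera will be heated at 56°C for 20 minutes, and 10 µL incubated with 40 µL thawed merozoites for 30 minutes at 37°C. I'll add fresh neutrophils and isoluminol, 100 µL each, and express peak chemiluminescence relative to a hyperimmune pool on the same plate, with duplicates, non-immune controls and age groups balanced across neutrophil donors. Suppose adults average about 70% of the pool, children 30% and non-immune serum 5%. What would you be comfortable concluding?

I'm asking myself what this assay needs from a serum. Classical opsonisation assays were developed with bacteria or yeast in fresh serum, where complement often does much of the work. The merozoite burst assay instead relies on IgG binding parasite antigens and clustering neutrophil Fc receptors. IgG tolerates 56°C for 20 minutes well, and thawed merozoites retain antigens even though they can no longer invade, so your materials have the properties that matter.

Heating does largely inactivate complement, so I should consider whether that distorts the comparison. Complement could change the absolute light output, but to create your age pattern, its removal would have to penalise children far more than adults, enough to open a more than twofold gap. That seems unlikely when IgG can trigger the burst on its own. Heating also removes variation in complement preservation among stored sera, which helps when antibody activity is the question. I would simply treat the control pools the same way.

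Could heat-aggregated IgG or parasite debris trigger neutrophils nonspecifically? Aggregation is limited under these mild conditions, and non-immune serum with the same merozoites gives only 5%. Endemic sera often contain more total IgG, so that control is not a perfect match, but the nonspecific signal would have to rise many times over, and preferentially in adults, to explain the result. Neutrophil donor differences are already handled by your balancing and same-plate reference.

I would be comfortable concluding that both groups have antibodies that opsonise merozoites and trigger a neutrophil burst, and that adults have substantially more of this activity, roughly 2.3 times the children's signal, or 2.6 times after subtracting background. That fits immunity acquired through cumulative exposure. I would describe it as activity in heat-inactivated serum, without reading the ratio as an antibody concentration. Showing that it protects would require clinical follow-up accounting for age and exposure.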